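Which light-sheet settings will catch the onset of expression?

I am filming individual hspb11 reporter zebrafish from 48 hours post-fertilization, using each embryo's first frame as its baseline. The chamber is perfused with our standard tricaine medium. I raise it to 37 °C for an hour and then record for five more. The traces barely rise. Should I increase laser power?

Change the heating step first. This reporter apparently follows heat-provoked muscle activity, so tricaine in the warm chamber can prevent induction altogether. More light will not fix that.

Warm the embryos unanesthetized in wells where they can wriggle, then anesthetize and mount them for readout 4–5 hours later. To find the onset, mount separate batches at staggered times. Divide each batch's mean by that of identically handled, unheated siblings. Few conditions have been tested, so include a heated and unheated pair in tricaine to check the effect on your rig.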